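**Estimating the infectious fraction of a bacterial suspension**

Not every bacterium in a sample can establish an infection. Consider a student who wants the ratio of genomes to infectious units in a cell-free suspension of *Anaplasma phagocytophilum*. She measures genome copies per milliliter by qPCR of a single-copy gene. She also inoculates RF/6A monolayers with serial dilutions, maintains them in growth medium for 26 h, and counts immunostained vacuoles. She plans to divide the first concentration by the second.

The ratio depends on a denominator that this design underestimates. From approximately 18 h, vacuoles in RF/6A cells export their contents by exocytosis. Founding vacuoles disappear while released bacteria establish small ones nearby. At 26 h the count may be some four times too small, making the genomes needed per infection appear four times too many. No fixed multiplier reliably undoes this error.

A valid denominator requires confining infection to one round. **The decisive measure is to add chloramphenicol at 16 h**, when vacuoles are visible but still intact. Without bacterial protein synthesis, exocytosis stops.

Sample the suspension for qPCR and inoculate at the same moment. An hour in medium at 37°C costs about half the infectivity while leaving genome numbers nearly unchanged, so delay also inflates the ratio. Apply twofold dilutions in duplicate to confluent monolayers, centrifuge at 1,000 × g for 3 min, and incubate for an hour. Following two washes in warm buffer, culture in antibiotic-free medium at 37°C under 5% CO₂. Keep every well in 105 µM chloramphenicol (34 µg/ml) from 16 h until 24 to 26 h, then fix for 10 min in ice-cold methanol.

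Identify vacuoles by DAPI together with the surface protein P44. At dilutions yielding fewer than 50 per 40× field, take the mean of four fields, m. For fold dilution D and inoculum volume V in milliliters, the calculations are as follows.

Titer = m × (well area ÷ field area) × D ÷ V.

Genomes per infectious unit = genomes per ml ÷ titer.

Two controls support the result. Counts must fall in proportion to dilution, and vimentin-outlined vacuoles in paraformaldehyde-fixed replicates should be full, perinuclear and free of the late protein APH_0032. Vacant APH_0032-positive surface vacuoles, or clusters with one bacterium apiece, point to incomplete arrest.

The timing is known for just one strain and host. In another system, assay hourly supernatants on uninfected cells and schedule treatment about two hours before release begins.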